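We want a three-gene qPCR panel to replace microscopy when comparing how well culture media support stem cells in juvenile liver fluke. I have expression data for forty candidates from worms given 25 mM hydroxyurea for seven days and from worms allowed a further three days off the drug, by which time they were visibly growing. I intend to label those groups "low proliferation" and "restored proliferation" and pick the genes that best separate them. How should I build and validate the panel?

Do not select genes with those labels, because both groups probably have low proliferation. Three days after this exposure, fluke can be enlarging while EdU-positive nuclei remain scarce. Calling them restored could overstate labelled nuclei about sevenfold. Genes that separate your groups would tend to report growth or relief from drug stress, and your panel could then favour media that enlarge worms without supporting their stem cells.

1. Obtain age-matched untreated samples for days seven and ten. These supply your actively proliferating comparison. If you repeat the culture, change the hydroxyurea daily because it is unstable in solution.
2. Assign labels from EdU measurements, with the same schedule in every group. Use a final 24-hour pulse in separate worms, since continuous labelling also counts descendants.
3. Include nanos and argonaute, and divide each readout by its untreated counterpart for that day. Let the markers define the expected decrease, because transcript levels need not scale directly with counts.
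4. Shortlist genes that decline with the markers and remain down wherever markers and EdU remain down. Such genes may barely differ between your two present groups, so your original selection would have missed them. Drop those that rebound alone.
5. If you want a truly restored group, pilot lower doses, shorter exposures and longer washouts. Use the mildest treatment that suppresses EdU, and verify that labelling returns. Even 10 mM, around where growth inhibition becomes detectable, is not known to be reversible.
6. Test the shortlist without the drug. A week without serum should leave about a fifth as many labelled nuclei as culture with serum, along with lower marker expression. Confirm your final three genes by in situ co-localisation, and compare the panel with EdU in a few media before giving up microscopy.

Support for the lack of recovery is narrow and does not show permanent loss, and the transcript response is inferred. If your day-ten pulse shows renewed proliferation, label those samples accordingly and expect good panel genes to rise.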